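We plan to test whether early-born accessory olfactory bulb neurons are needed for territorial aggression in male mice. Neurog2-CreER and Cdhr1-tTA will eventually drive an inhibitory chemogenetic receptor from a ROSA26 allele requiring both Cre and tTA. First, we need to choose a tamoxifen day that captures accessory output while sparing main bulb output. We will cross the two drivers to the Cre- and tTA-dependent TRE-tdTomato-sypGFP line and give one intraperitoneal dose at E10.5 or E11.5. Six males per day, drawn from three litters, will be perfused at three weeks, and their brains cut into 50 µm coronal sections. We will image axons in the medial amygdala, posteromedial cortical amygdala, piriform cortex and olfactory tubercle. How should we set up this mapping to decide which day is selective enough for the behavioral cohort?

My first thought is to choose the day with strong amygdala labeling and little in piriform cortex and tubercle. Could that mislead me? Accessory axons pass beside piriform cortex in the lateral olfactory tract, but sypGFP lets me distinguish boutons from passing fibers. Some main bulb axons reach the medial amygdala, but the posteromedial cortical nucleus provides a cleaner accessory readout. Three weeks is old enough, since these projections are established by then.

Birthdates overlap between the two bulbs, however, and main bulb axons spread widely. Faint piriform labeling could therefore represent many neurons. Counting cell bodies in the same brains would settle that.

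The harder problem is that I would be mapping one allele and silencing with another. Both require Cre and tTA, but recombination after a brief tamoxifen pulse and subsequent expression depend on the construct and locus. The reporter might miss main bulb cells that the ROSA26 allele captures, or underreport accessory cells. Nothing stated establishes their equivalence, and more reporter males would not test it.

I would therefore use this mapping to rank the days provisionally. I would section from the bulbs through the amygdala, count the labeled fraction of Tbx21-positive projection neurons in each bulb division, and measure bouton density in all four targets, blind and at matched levels and settings, excluding the tract. I would compare litter means against criteria fixed beforehand, such as at least a quarter of accessory and under 2% of main bulb output neurons labeled.

My one precaution is to repeat the bulb counts in a few males carrying the actual chemogenetic allele, staining for the receptor after identical dosing on each day, before breeding the behavioral cohort. Those counts should decide. I expect E10.5 to be more selective, with moderate confidence, but I am unsure whether it will capture enough accessory neurons.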